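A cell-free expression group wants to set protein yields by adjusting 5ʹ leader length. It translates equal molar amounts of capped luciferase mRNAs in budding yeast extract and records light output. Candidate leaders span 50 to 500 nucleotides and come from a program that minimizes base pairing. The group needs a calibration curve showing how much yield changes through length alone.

Start with what generates each reading. In a simple model, output per mRNA is Y = R × f(L) × r^n. Here R is recruitment at the cap, f(L) is the true effect of length L, and each of n repressive motifs leaves a fraction r of the output.

A motif's expected count is about Lq, where q is the product of its base frequencies. Therefore:

ln Y ≈ ln R + ln f(L) + Lq ln r.

The last term falls steadily with length, even at constant composition, so a truncation series cannot separate it from f(L). Avoiding pairing can enlarge it by enriching cytosine-rich repressors. For a three-base motif with two cytosines, raising cytosine from 25% to 40%, with the other base at 25%, raises the expected count in 500 nucleotides from about 8 to 20.

The procedure follows.

1. Above all, make n zero. Exclude known repressive motifs and upstream start codons, including at ends and junctions. Prohibiting adjacent cytosines is an untested stand-in for a motif list.
2. Hold R steady by fixing the first 45 or so nucleotides. Fix the start context too, and insert between them.
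3. Remove structure by cycles of mutation and selection on the longest leader, rewarding subsequence diversity and penalizing whole-mRNA partition-function pairing. Verify that every length is nearly unpaired.
4. Chart composition and motifs against L, including adenine-rich tracts, which add a small positive term.
5. Design one length again independently, aiming for shuffled-level identity. Biases common to both designs will remain invisible.
6. Check that a 20-base-pair stem far from the cap sharply lowers output, as scanning predicts.
7. Confirm 5ʹ ends, normalize to mRNA, and plot. At steep drops, plateaus or rebounds, seek motifs and redesign at fixed L.

In growing yeast, limited evidence puts the remaining decline near twofold. Extracts may differ, so measure f(L) directly.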